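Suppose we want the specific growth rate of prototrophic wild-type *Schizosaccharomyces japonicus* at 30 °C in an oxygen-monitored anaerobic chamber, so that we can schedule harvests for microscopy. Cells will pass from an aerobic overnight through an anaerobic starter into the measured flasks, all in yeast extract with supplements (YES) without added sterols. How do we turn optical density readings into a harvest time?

Each growing cell adds biomass in proportion to what it already has, so dX/dt = μX. Within the photometer's linear range, blank-corrected optical density is proportional to X, which gives

ln OD(t) = ln OD(0) + μt.

The slope μ belongs to the cells and their medium together. A zero slope in one medium therefore cannot establish that a species needs oxygen. This matters for *S. japonicus* in Edinburgh Minimal Medium (EMM), where anaerobic results range between laboratories from roughly aerobic rates at 37 °C to no growth, for reasons still unidentified. Anyone relying on anaerobic EMM has to test it locally and replace it if it alone fails.

Here every culture is in YES, which supports anaerobic wild-type growth at 30 °C without sterol supplements. EMM never enters the calculation, and the starter already takes care of the few divisions that follow removal from air.

Keep YES, inoculate as the starter finishes exponential growth, and fit μ over the straight part of the log plot. Harvest at t = ln(OD at harvest / OD now) / μ, choosing a target within the exponential range.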